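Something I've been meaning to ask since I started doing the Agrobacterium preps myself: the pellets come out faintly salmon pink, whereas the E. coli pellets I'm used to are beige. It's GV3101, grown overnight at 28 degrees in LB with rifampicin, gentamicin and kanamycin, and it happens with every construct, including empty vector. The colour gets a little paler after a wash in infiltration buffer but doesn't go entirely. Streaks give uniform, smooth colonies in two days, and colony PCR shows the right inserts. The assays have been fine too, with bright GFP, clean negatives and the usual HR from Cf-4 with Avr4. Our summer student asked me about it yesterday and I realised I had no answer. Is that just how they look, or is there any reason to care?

That's just how they look, and there's no reason to worry. GV3101 and other common Agrobacterium lab strains routinely give pale pink or salmon pellets, which is noticeable when you're used to E. coli.

The tint is usually put down to the cells' own haem proteins, such as the cytochromes used in respiration, which show once the cells are packed together. Rifampicin is orange-red and can add to it. That would fit your wash removing a little colour along with the leftover medium while the rest stays with the cells. If your student is curious, grow one overnight culture without rifampicin, keeping the other two antibiotics, and compare the pellets. The resistance is chromosomal, so leaving it out does no harm.

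Uniform colonies in two days, correct inserts, bright GFP and the expected Cf-4 response are much better evidence of healthy cultures than colour is. I'd only restreak from glycerol if something changed, such as mixed colony types or large colonies appearing overnight. Otherwise, carry on exactly as you are.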